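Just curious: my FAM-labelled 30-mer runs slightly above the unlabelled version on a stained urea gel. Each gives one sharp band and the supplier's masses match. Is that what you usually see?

Yes, that's normal. FAM and its linker add bulk, so a labelled oligo usually runs as though it were a nucleotide or two longer, with the exact shift depending on the linker and gel percentage. One sharp band each and matching masses are just what you'd hope for.

If you ever need to size a cleavage product to the nucleotide, use markers carrying the same label at the same end.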